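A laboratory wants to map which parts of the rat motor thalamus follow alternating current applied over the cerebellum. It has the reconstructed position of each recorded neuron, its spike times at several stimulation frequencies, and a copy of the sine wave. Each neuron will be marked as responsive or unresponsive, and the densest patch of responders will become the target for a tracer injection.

Start from the folds. Oppositely oriented Purkinje cells are probably excited on opposite half-cycles, and their outputs converge. Suppose a fraction p of thalamic spike phases θ falls at φ, and the rest at φ + π.

Since exp(iπ) = −1, the ordinary phase-locking value is PLV1 = |mean(exp(iθ))| = |2p − 1|. An even split scores zero despite perfect timing.

Since exp(2iπ) = 1, doubling the phases gives PLV2 = |mean(exp(2iθ))| = 1 for any split.

Therefore, compute both at every frequency, and mark responders by testing the larger against chance. Otherwise, strongly entrained neurons can vanish from the map.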